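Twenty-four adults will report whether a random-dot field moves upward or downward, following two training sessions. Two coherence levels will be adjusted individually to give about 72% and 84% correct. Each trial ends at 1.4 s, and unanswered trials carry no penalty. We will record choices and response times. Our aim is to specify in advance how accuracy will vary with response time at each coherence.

We predict that accuracy will peak early and decline gradually to about 50% at 1.4 s, with the easier condition falling further and omissions remaining rare. Simply truncating a fixed-bound model would predict an above-chance plateau, but trained observers appear to relax their evidence requirement as time passes, even without penalties.

Because published findings are mixed, we will test this. We will count omissions, fit each observer's accuracy with a two-segment logistic curve, and report the group confidence interval at the deadline. Support requires a steep decline, a near-chance endpoint and rare omissions together.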